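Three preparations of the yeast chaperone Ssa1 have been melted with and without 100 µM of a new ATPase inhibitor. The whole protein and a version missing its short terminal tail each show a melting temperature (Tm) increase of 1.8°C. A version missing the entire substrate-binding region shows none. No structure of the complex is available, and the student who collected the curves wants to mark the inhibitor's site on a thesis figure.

The telling detail is that so much compound yields so little shift, through a region built to grip hydrophobic peptides. Tight, specific ligands commonly give several degrees or more.

Tm rises whenever a molecule prefers folded protein to unfolded protein. Each independent site on the folded form contributes free energy proportional to ln(1 + C/Kd), with C the free concentration. Melting reveals only the total, so scattered weak contacts can resemble one pocket. Both repeat well, increase with dose, and disappear with the domain. The procedure follows from that ambiguity.

First, measure what nonspecific contact does. Melt all three constructs at about 7.5 µM with vehicle, inhibitor, ADP, or the detergent CHAPS, holding buffer and DMSO constant. Use CHAPS at the inhibitor's 100 µM, far below where it forms micelles.

Second, combine inhibitor with saturating ADP, around 100 µM. Because the nucleotide pocket is occupied, extra stabilization suggests an interaction elsewhere, specific or otherwise.

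Third, subtract each matched reference Tm and estimate errors from replicates. If detergent reproduces the inhibitor's pattern, melting cannot identify a site, although inhibition may still be real. Detergent that prefers unfolded protein will lower Tm instead. The evidence across labs is limited and mixed, so find the sign and magnitude for your own preparations.

Fourth, and most decisively, use the fact that one pocket has finite capacity. Collect surface plasmon resonance responses for twofold dilutions from roughly 200 µM, if soluble, alongside a known ligand. Fit R = Rmax × C/(Kd + C). Since response follows mass, one site limits Rmax to the immobilized protein response × (compound molecular weight/protein molecular weight). Continued climbing and an implausible Rmax indicate nonspecific or very weak binding.

Fifth, check stoichiometry by isothermal titration calorimetry, corrected for dilution heats. A sigmoid requires protein well above Kd, so flat data cannot exclude weak affinity.

Finally, mark the figure only if binding saturates with plausible stoichiometry and the constructs agree. If it mimics CHAPS and never saturates, describe it as domain dependent, with no specific site demonstrated at these concentrations.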